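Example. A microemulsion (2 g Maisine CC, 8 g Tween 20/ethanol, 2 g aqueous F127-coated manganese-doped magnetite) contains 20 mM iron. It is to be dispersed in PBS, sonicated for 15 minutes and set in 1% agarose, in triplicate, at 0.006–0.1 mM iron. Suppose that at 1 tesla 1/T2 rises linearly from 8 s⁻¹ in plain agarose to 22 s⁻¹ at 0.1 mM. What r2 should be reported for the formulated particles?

Your slope is (22 − 8)/0.1, or 140 s⁻¹ per mM iron, so the question is whether anything besides the particles supplies much of that 14 s⁻¹.

The carrier deserves a look because it rises in step with iron and is missing from the plain agarose, so linearity cannot exclude it. However, going from 20 mM to 0.1 mM is a 200-fold dilution, leaving roughly 0.4% oil, surfactant and ethanol in the most concentrated tube. That much diamagnetic material should add something like a tenth of a reciprocal second or less. It would need to add about 1.4 s⁻¹ to bias your answer by even 10%, which is implausible.

Dilution and sonication will also reorganise this surfactant-rich mixture into droplets and micelles in water, and particle clustering affects r2. The particles have their own F127 coating, though, and the agarose stops them settling. The carrier concentration varies about 17-fold across your series, so a substantial dilution-dependent change in clustering would tend to bend the line. Your linear response argues against that, although the value describes the dispersed formulation and need not apply to the neat concentrate.

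I would report r2 ≈ 140 mM⁻¹ s⁻¹, per mM iron, for the formulation dispersed in 1% agarose at 1 T, with the measurement temperature and the uncertainty of the fitted slope. State the iron basis explicitly, since counting manganese as well would give a proportionally lower figure.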